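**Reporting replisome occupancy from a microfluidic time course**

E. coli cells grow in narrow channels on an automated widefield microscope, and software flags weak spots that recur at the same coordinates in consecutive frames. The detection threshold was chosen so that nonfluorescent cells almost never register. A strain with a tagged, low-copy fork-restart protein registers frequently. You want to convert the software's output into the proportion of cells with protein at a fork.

Freely expressed fluorescent protein can pass an immobility filter, at fork-like positions, in about 30% of cells even when nonfluorescent cells almost never do. Tuning software on blank cells does not remove these detections. The figure rests on manual scoring and labs disagree, so test your own pipeline.

1. Most importantly, load a strain expressing only the fluorophore from the target's transcription and translation signals. Compare brightness and growth, and use identical settings.

2. Obtain stable-focus fractions for the fusion, f, and this control, b, counting transient spots separately. Require a gap larger than the variation between independent runs. Assuming independent real and background foci, estimate the specific fraction as (f − b)/(1 − b).

3. Image stationary-phase cells in salts, confirming that they do not grow. An excess that remains leaves fork binding unresolved.

4. Run replisome subunits of known stoichiometry to establish the fewest detectable copies.

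If f matches b, report no binding detected at that limit. Sparser, briefer or rarer binding is still possible.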